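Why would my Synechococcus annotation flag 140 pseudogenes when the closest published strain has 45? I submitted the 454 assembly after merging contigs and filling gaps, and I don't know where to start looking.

My best bet is false frameshifts from 454 homopolymer errors. One miscounted base in a run can split a healthy gene, and about a hundred across a genome is quite plausible.

Start with 20 flagged genes that are intact in the published strain. Run BLASTX on each, with about 200 bases of flank, against that strain's proteins and find the break. Then plot all 140 against your joins, filled gaps and read depth. The pattern should separate these causes:

- Frame changes at runs of about five or more identical bases, scattered around the genome, point to 454 errors. Get 50 to 100x Illumina coverage, ideally from the same DNA, and polish with Pilon or Polypolish. More 454 coverage helps little because the error is systematic.
- Breaks clustered at joins or fills point to your finishing, which often relies on poor contig ends or very few reads. Check whether those genes were intact in the original contigs, map the reads back, and redo joins with low depth or many clipped reads. Newbler contigs can overlap, so count each overlap once. Where a repeat contig's tip disagrees with the unique flank, keep the flank, since the tip may belong to another locus.
- Genes with essentially the same sequence in both strains but different labels point to annotation differences. Run both genomes through the same version of PGAP before comparing counts, especially if the published annotation is old.
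- Well supported stops, truncations or insertions, mostly in transposases, phage remnants and genomic islands, are probably real and should stay flagged.

A useful shortcut is to scan the list for essential single copy genes, such as those for RNA polymerase subunits or tRNA synthetases. Several broken ones almost certainly mean sequence errors.

If the result is unclear, Sanger sequence across ten breaks. If most come back intact, polish the whole genome, which is cheaper than checking the rest individually. Avoid editing bases just to match the relative, since that erases real differences. Then reannotate and update your existing submission, or, if you cannot resequence, add a comment noting the suspected homopolymer errors.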